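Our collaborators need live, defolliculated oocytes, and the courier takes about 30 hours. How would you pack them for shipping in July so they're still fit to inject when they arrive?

Send them in completely filled tubes inside a thick foam box, with phase-change packs that hold about 15 to 18 °C. Oocytes usually tolerate 30 hours well, and heat is the main danger in July.

Defolliculate the day before and let them recover overnight, so collagenase damage shows before you pack. Pick only evenly pigmented stage V and VI cells, and send twice what they need. Put 50 to 100 in each 50 mL tube of sterile ND96 or modified Barth's solution with 50 µg/mL gentamicin and 2.5 mM pyruvate. Leave no air gap, since sloshing tears them. Seal with Parafilm, bag with absorbent material and cushion the tubes on their sides so the cells spread out.

If you can't get phase-change packs, surround the tubes with gel packs equilibrated at 16 °C, then add a couple of refrigerated ones outside a layer of bubble wrap. Keep anything frozen away from the tubes. A dummy box with a temperature logger, left somewhere hot for 36 hours, will tell you whether that's enough.

Ship on Monday or Tuesday for morning delivery. Ask your collaborators to transfer the cells to fresh medium at 16 to 18 °C, remove damaged ones and rest them for a few hours before injecting. Keep 20 at home, so you can tell a bad journey from a bad batch.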